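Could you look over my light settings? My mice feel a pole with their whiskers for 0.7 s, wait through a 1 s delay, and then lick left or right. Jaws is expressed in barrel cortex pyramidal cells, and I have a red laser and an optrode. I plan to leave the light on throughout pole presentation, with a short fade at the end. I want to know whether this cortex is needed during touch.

A hasty switch to sparse pulses could leave your cortex mostly active and wrongly suggest that it is dispensable. Such pulses make sense when ChrimsonR excites GABAergic neurons. In that arrangement, fast trains can suppress the circuit well beyond the light, so one starts near 10 Hz and seeks the lowest effective rate.

You have Jaws in the pyramidal cells themselves. It hyperpolarizes them directly while illuminated, so keep your continuous light.

1. In awake mice, record a baseline, 0.7 s of illumination and several seconds of recovery at a few powers.
2. Calculate suppression as 1 − (firing in light / baseline firing), and take the lowest power that nearly abolishes spiking. This limits heating.
3. Keep the fade to soften rebound, finish it before the delay begins, and inspect firing at offset.
4. Interleave lit and unlit trials, and include opsin-free mice, since the animals may see red light.

Then compare accuracy with and without illumination, as you intended.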